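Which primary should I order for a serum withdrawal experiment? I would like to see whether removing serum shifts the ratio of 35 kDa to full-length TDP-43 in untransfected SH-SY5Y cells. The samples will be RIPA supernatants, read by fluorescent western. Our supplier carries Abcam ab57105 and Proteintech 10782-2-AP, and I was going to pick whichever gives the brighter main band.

Begin with ab57105, but borrow or buy some of the other too. Main-band brightness is the wrong test, because both show full-length protein and your ratio depends on a much weaker band. In your kind of sample, ab57105 picks up that band faintly and 10782-2-AP can't be counted on to. The evidence is modest and labs report different outcomes, so confirm it at your own bench.

Split fed, starved and TDP-43 knockdown lysates across twin blots, one per antibody. For ab57105, a 4–12% gel, wet transfer to PVDF, 1:1,000 overnight at 4°C and a near-infrared anti-mouse secondary work. Overexpose the views. You want a 35 kDa band that knockdown reduces, with enough signal in fed cells to follow a fall.

Calculate your ratio from unsaturated raw values after local background subtraction, watching for overlap from 43 kDa. Also give each band relative to a loading control.

Stay with an antibody that delivers such a band. If neither does, report the fragment as undetected instead of absent, and don't enter a ratio of zero.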